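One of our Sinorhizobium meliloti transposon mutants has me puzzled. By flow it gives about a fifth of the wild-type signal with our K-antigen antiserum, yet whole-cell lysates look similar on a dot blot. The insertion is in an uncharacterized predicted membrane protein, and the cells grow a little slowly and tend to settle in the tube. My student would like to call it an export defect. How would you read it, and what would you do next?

I'd read it as reduced antibody binding at the surface, with export as only one candidate. Slow growth and settling make me favour a broader envelope defect, such as altered LPS, that changes capsule retention or accessibility. Clumping could also distort the flow result. Meanwhile, the dot blot may be saturated or detecting other antigens, so it doesn't yet show that total K antigen is normal.

I'd work in this order:

1. Check both assays using cultures at matched growth phase. Blot twofold dilutions normalised to protein, and include a K-antigen-negative rkp mutant in your background, preadsorbing the serum against it if it reacts. Examine the stained cells by microscopy, since bright clumps beside dim single cells would mean your flow gate is selecting an unrepresentative population.

2. Link the phenotype to the gene. Transduce the insertion into a clean parent, using phiM12 if your strain is susceptible, and complement it. Check the neighbouring genes, since polarity could explain a failure to complement.

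3. Examine the envelope and polymer. Run extracts on DOC-PAGE with Alcian blue and silver staining for K antigen, and periodate and silver for LPS. Altered LPS or increased deoxycholate sensitivity supports a general envelope defect, while a shifted K-antigen pattern suggests altered chain length. Calcofluor plates give a quick check on succinoglycan.

4. Locate the antigen. Blot washed cells and filtered supernatant, saving the washes too. Excess outside the cells suggests poor anchoring. Then stain fixed cells with and without lysozyme and detergent permeabilisation, using an internal antigen as a control. Signal recovered specifically in the mutant suggests trapped or masked material, which imaging may help distinguish.

If you stain live and antigen turns up in the washes, try fixing before any washing (0.5% formalin in PBS, overnight at room temperature). Compare live and fixed cells of all three strains, looking for recovery in your mutant while the rkp control stays negative. Formaldehyde probably holds loose capsule in place by cross-linking free amino groups, which your K antigen may well lack, so no improvement wouldn't rule out shedding.

I'd accept an export defect if the antigen accumulates internally, the envelope is otherwise reasonably normal, and complementation restores surface staining. If localisation remains ambiguous, use immunogold EM on thin sections. Until then, your student can write "reduced surface-accessible K antigen".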